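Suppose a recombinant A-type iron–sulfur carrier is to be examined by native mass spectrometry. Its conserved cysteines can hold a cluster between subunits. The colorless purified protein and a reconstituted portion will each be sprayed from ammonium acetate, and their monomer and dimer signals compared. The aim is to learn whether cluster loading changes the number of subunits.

Begin with what a peak reports. For a protonated ion, M = z(m/z − 1.007), and M is approximately n times the chain mass plus any bound ligands. This gives the subunit count n of whatever was sprayed. Calling that the apo count assumes that purification delivered the apo state.

Lack of color cannot secure that assumption. Recombinant human NUBP1, which also shares a cysteine site between subunits, can purify as a colorless dimer with essentially no cluster. Chelation makes it monomeric, and cluster binding dimerizes it again. Comparing purified with loaded protein thus finds dimer on both sides and misses the switch. An A-type carrier may well be a true apo dimer, so each link needs its own test.

1. To test the starting state, incubate overnight at room temperature in 100 mM pyridine-2,6-dicarboxylic acid (PDC) and 25 mM MOPS, pH 7.0. Because incubation itself could matter, include a salt mock of matching ionic strength.
2. To test the site, replace the shared cysteines with alanine and confirm folding.
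3. Because electrospray can distort proportions, size treated, mock, untreated and mutant protein at equal concentration by gel filtration in 5 mM DTT. Then exchange into ammonium acetate and spray under identical gentle settings, inspecting the masses for bound metal.
4. To test the cluster, incubate PDC-free treated protein and mutant anaerobically overnight at room temperature in 50 mM Tris, 100 mM NaCl and 5 mM DTT, pH 8.0, with up to a 12-fold excess of FeCl3 and Na2S. Omit sulfide from one reaction, since iron might bridge unaided.
5. Desalt anaerobically and measure mass, iron and sulfide promptly. If iron alone restores dimer, repeat with a cluster donor protein.

If dimer survives PDC, hold the assignment until folding, free thiols and residual metal are checked. Report cluster-driven dimerization for this carrier only if chelation and mutation both give monomer and the dimer's return requires sulfide and the intact site.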